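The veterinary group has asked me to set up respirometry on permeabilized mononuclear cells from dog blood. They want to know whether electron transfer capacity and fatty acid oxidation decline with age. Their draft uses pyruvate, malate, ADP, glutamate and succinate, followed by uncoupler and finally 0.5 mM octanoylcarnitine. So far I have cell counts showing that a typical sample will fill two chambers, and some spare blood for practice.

The last injection bothers me. In permeabilized human mononuclear cells and platelets, it can pull uncoupled flux down, making the final rate a poor maximum. That knowledge rests on illustrative traces, and the effect is not seen in every preparation, so I cannot assume either outcome for dogs.

I will therefore measure capacity with their four other substrates and titrated uncoupler, leaving octanoylcarnitine out. Fat oxidation needs its own run anyway, since a late addition on top of other fuels cannot reveal its capacity. My second chamber will stay coupled and get ADP with 0.1 mM malate, then octanoylcarnitine, then cytochrome c. The rate after cytochrome c minus the rate on low malate is the number I want.

The practice blood can tell me whether dog cells are susceptible. At the uncoupled plateau, I will inject octanoylcarnitine into one chamber and vehicle into the other, reading close to each injection. After subtracting antimycin-resistant consumption from both readings, I will calculate 1 − (flux after/flux before). Only a loss beyond that with vehicle counts as inhibition.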